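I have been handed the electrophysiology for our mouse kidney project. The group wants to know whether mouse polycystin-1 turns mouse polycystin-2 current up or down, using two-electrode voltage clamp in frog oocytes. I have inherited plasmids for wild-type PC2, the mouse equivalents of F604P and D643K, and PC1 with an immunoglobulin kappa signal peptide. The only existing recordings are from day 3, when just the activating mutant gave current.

It is tempting to use the construct that already works. But I need the direction of an effect, and that is exactly what F604P can get wrong. This form of PC1 about doubles wild-type current and surface expression, yet it cuts the mutant's inward current without changing its surface level. I need wild type.

Do those blank recordings rule it out? They don't, because PC2 alone can show nothing at days 3–5 with 90 ng and still be measurable on day 7. What I mainly need is a week. That schedule comes from a single lab using continuous shaking, and I can't assume it fits our mouse clone.

So I will inject 30, 60, 90 and 120 ng, sample days 5 and 7, and expect to settle near 90 ng on day 7. Any activating mutant stays at 30 ng to spare the cells. I'll keep extra oocytes and water-injected siblings, starting with ordinary ND96 plus antibiotic at 16–18 °C.

Calcium shrinks the signal, so my bath will be buffered 100 mM NaCl with none added. I'll hold at −50 mV and take the final current of 400 ms pulses spaced every 20 mV from −100 to +100 mV.

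How will I know I'm not just recording tired, leaky eggs? Above all, an equal amount of pore-mutant mRNA should suppress the signal while doing nothing alone. I also want slight outward rectification, with scaled control curves parting from it beyond about +25 mV. KCl should enlarge inward current, and reversal potentials should support K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, with 10 µM T16A(inh)-A01 removing some chloride current. I'll add an extracellular tag for staining intact cells.

Then I can compare wild type with and without PC1 at matched age and PC2 dose. The answer will describe overexpressing oocytes, and mouse cilia may differ.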